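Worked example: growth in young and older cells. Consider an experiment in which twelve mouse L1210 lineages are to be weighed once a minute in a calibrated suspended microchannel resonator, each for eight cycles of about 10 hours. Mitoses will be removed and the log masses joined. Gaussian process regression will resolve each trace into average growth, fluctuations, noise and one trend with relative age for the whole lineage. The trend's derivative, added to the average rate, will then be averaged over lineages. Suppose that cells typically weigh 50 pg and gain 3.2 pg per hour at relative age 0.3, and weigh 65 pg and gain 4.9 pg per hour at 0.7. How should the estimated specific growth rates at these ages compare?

Specific growth rate is the rate of mass gain divided by mass, which is also the time derivative of log mass. At relative age 0.3 it is 3.2/50 = 0.064 per hour, and at 0.7 it is 4.9/65 ≈ 0.075 per hour. These lie on either side of the average expected for a 10-hour doubling, ln 2/10 ≈ 0.069 per hour. The trend's derivative, expressed per hour, should therefore contribute about −0.005 at the younger age and +0.006 at the older.

Could the decomposition itself create or distort a difference of this size? A Gaussian process favours smooth curves, and its assumptions matter most where data are sparse or changes are abrupt. Here there are about 600 weighings per cycle and 96 cycles in all. The two ages are four hours apart, and both are well clear of the joins where mitoses were removed. A rate departure of 0.005 per hour sustained for two hours shifts mass by about 1%, or roughly 0.5 pg, which a resonator readily resolves over so many readings.

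The model must also separate the trend from random fluctuations. It can do so because the trend repeats at the same age in every cycle, whereas fluctuations do not. Some chance fluctuation may enter one lineage's trend, but it will largely average away across twelve lineages. Smoothing could slightly shrink the difference, but nothing in the model favours faster growth in older cells, and the data are ample to keep a real difference from being flattened.

The estimates should therefore be about 0.064 per hour at age 0.3 and 0.075 per hour at age 0.7, with the older cells growing roughly 18% faster per unit mass.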